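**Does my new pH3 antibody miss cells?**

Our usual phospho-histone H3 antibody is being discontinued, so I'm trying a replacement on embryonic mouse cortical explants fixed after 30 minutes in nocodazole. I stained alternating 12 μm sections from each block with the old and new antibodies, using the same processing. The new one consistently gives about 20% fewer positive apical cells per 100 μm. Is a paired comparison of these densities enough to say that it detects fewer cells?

**Best answer**

Yes. A 20% drop in a nocodazole experiment would deserve a second look if you were comparing drug with vehicle. The drug can thin the cortical wall and make its apical edge about 1.2–1.3 times longer, diluting mitoses by about that much. You would then measure the expansion and multiply the treated density by it. Reports of this vary, so check landmark-to-landmark lengths if you ever run that comparison.

Your two sets, however, are alternating sections from the same blocks. Whatever spreading occurred was finished before staining and is shared by both antibodies, so it cannot explain the gap between them.

Go ahead with 100 × count / traced length in μm. Pool the sections to get one value per antibody per explant, then report the paired difference or ratio with a confidence interval. Score blind, with one definition of an apical cell throughout. If the interval excludes no difference, the replacement detects fewer cells under your present staining conditions. I would titrate it before giving up on it.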